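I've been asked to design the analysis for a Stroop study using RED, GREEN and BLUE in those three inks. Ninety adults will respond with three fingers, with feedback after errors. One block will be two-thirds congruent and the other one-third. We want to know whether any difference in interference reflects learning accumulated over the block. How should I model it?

My outcome is a difference between conditions that have different recent histories built in. A difference only isolates its target if all other contributions cancel. I remember this from ion-conductance microscopy, where a pipette's hovering distance depends on surface charge, so a height step between differently charged surfaces includes a false component.

What fails to cancel here? In the mostly congruent block, a word's last response will fit two thirds of congruent trials but only one sixth of incongruent ones. In the other block, it will fit a third of each. If fitting saves 40 ms, I get a 20 ms interaction, and might call one remembered episode cumulative learning.

Previous-trial congruency won't cover this, because a word retrieves its own latest response even from several trials ago. Some labs find that this explains everything and others don't, so I'll test it. On the unfiltered data, I'll code response match as ±0.5 within participant and block. I'll drop first appearances and trials with current, previous or last-occurrence errors. Then I'll fit congruency by block, adding the sequence term and match separately on the same trials. If match removes the interaction, I won't claim accumulated learning.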